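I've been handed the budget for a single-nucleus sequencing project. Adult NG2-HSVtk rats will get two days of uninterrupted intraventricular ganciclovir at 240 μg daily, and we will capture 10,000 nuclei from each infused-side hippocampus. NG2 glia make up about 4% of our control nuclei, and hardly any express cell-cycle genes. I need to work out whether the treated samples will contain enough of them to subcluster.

These nuclei will come from whatever survives repeated rounds of killing. Dividing NG2 glia die, their neighbors divide to replace them, and the drug apparently catches those too. The quiet control profile therefore tells me little about survival.

I should expect about 85% loss after one day and over 99% after two. That leaves fewer than 10,000 × 0.04 × 0.01 = 4 nuclei, which rules out subclustering. I'll propose collecting within day one. Not every lab sees such depletion, so I'll first check NG2/Olig2 counts in pilot tissue.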